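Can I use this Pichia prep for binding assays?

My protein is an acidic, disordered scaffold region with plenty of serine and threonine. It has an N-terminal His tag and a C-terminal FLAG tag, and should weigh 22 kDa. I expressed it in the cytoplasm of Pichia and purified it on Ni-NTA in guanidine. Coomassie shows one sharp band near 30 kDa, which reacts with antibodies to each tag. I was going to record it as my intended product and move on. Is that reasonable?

Yes, that is reasonable. A high band is particularly misleading when yeast secretes a protein like yours. Along that route, proteases can cut the exposed chain, and O-mannosylation can slow a fragment so much that it runs above the mass calculated for the whole protein. Such a piece may even come through nickel purification without its tag, probably by way of native histidines.

Your protein was made in the cytoplasm, so it never met the secretory enzymes that add those sugars. There is no reason to order mannosidase or search for a glycosylated fragment.

The ordinary explanation fits. Acidic, disordered proteins often bind SDS poorly and migrate slowly, and an apparent 30 kDa for a 22 kDa chain is unremarkable. Your single sharp band also reacts for both terminal tags, which is the usual evidence that both ends are present.

Record it as the full-length product, noting its calculated and apparent masses. Then dialyze away the guanidine, spin out any precipitate, measure the concentration and start your assays. Use the calculated mass when converting to molarity.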